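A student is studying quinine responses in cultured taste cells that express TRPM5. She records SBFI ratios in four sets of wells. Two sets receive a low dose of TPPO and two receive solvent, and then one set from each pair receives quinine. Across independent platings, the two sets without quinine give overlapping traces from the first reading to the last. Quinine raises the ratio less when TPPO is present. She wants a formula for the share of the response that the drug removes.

Start with what makes up each reading. Let b be the resting ratio, q the rise caused by quinine, f the fraction of that rise blocked, and d any signal change caused by TPPO itself. If these effects add, the four ratios are:

- R(solvent) = b
- R(quinine) = b + q
- R(TPPO) = b + d
- R(both) = b + d + (1 − f)q

The drop on adding the blocker is therefore R(quinine) − R(both) = fq − d.

A large d can conceal inhibition. That happens with 500 μM TPPO in HGT-1 cells, where d rivals the whole response to 3 mM caffeine. Even subtraction may then fail to expose a block, and the channel must be tested by silencing it.

Here, the traces without quinine overlap, so d is effectively zero. The familiar formula follows directly:

f = [R(quinine) − R(both)] / [R(quinine) − R(solvent)]

She should calculate f at the same time point for each plating and report its mean and uncertainty. A reproducibly positive value is ordinary pharmacological support for TRPM5 involvement.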